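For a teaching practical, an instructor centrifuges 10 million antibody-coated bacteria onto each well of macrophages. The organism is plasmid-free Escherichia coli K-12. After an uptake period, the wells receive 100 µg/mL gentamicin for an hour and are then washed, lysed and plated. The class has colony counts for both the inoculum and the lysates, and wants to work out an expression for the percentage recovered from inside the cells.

The organism here is K-12, a gentamicin-sensitive enteric strain that leaves macrophages intact over this period. That determines which terms matter.

Let N be the input, u the fraction alive inside cells, and p the share of those shielded from the drug. Let s be the fraction of external bacteria surviving treatment, and w the share of these left after washing. The recovered count is approximately C = Nup + Nsw.

Both terms cause trouble with cytotoxic Bordetella bronchiseptica treated for only 30 minutes. Recovery can then be near 0.01%, so external survivors may dominate unless the dose is titrated until none are detectable, which can take about 1 mg/mL. Centrifugation is omitted there because it hastens membrane damage and lowers p.

With K-12, an hour at the ordinary dose followed by washing makes Nsw negligible, and spinning leaves p close to one. The expression therefore reduces to C = Nu. The class should keep its protocol, correct the colony counts for dilution and plated volume, and report percent recovery as 100 × C/N.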